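Dear colleague,

An absorbance peak near 412 nm tells a biochemist that a TANGO2 protein has bound heme. It can take hours to appear, though a reducing agent brings it on sooner, possibly by altering the heme. Scan early and you might decide that binding is impossible without the additive.

Likewise, bacterial mutants that resist sulfonamides may leave no visible colonies near the drug after the customary two days, because they grow slowly there. They need about a week. In both assays, the observer can stop before the subject has finished. Now consider your proposal.

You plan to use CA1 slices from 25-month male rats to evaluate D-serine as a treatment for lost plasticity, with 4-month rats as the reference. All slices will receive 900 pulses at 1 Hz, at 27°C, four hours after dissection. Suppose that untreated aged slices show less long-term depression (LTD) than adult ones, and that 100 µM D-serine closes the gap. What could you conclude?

Your evidence of loss would rest on a single early test. Such a test cannot separate a subject that is behind from one that is unable, nor a treatment that compensates for delay from one that repairs. Your untreated aged slices correspond to the protein without additive, or the plate read too soon. You could claim that D-serine increases LTD at four hours, but you might be crediting it with restoring a capacity that was still on its way.

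Under these conditions, LTD emerges over hours after slicing, and aged tissue nearly catches up unaided. Here the waiting belongs before the stimulus. Add separate slices from both ages, held at 28–30°C without D-serine, and start their trains 5–7 hours after dissection. Check that LTD has plateaued in each group, judge capacity there, and report the early window separately.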